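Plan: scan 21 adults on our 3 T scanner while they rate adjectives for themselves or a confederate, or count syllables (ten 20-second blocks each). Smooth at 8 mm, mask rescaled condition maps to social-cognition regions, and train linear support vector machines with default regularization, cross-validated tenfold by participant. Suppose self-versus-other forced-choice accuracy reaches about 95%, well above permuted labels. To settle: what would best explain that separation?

The obvious reading is that judging oneself and judging the confederate evoke different activity patterns in social-cognition regions, and that the difference is similar across people. An accuracy of 95% means that roughly 20 of the 21 participants have their two maps correctly ordered.

Could a study this small instead be learning quirks of our scanner, sample or task? A quirk would have to differ between self and other blocks, in the same direction, in nearly everyone. Both maps come from the same person on the same scanner, so anatomy and scanner characteristics largely cancel in the paired comparison. Each participant is tested with a model that never saw their data, so memorizing individuals cannot help. Both conditions also involve reading and rating adjectives. The small sample makes the exact accuracy imprecise, but cannot plausibly lift it from 50% to 95%.

The straightforward reading holds. The best explanation is a shared, spatially coarse difference between thinking about oneself and about this other person, probably including stronger ventromedial prefrontal activity during self-judgment.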